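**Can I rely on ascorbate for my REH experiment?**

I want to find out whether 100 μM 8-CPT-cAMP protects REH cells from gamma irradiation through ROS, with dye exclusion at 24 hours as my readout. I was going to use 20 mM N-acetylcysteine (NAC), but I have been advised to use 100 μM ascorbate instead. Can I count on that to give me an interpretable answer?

**Best answer:** You can count on it to eliminate the extra killing, so make the switch. NAC plus 8-CPT-cAMP kills REH cells even without radiation, which would masquerade as lost protection.

Ascorbate also lowers peroxide-induced ROS, but its effect on your treatment's ROS is not established. Measure that with CellROX Green two hours after irradiation. Use unirradiated cells given both ascorbate and agonist as your toxicity control, since scavenger alone cannot reveal an interaction. If ROS drop, compare protection with and without ascorbate. If they don't, find another compatible scavenger.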